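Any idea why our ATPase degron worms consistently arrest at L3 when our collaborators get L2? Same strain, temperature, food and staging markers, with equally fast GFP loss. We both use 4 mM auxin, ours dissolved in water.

My best bet is that you are using different auxins. Plain IAA barely dissolves in water, so you are presumably using K-NAA or an IAA salt, while your collaborators may use IAA in ethanol. At the same dose, IAA and K-NAA can give different arrest stages, or even arrest versus none, with healthy controls. Neither is always stronger, and why or how often they disagree is unclear. Check both bottles and ask for their solvent. If yours is plain IAA in water without added base, your actual dose is probably well below 4 mM.

Their stock may also add about 1% ethanol, and ethanol or high IAA could stress worms already short of an ATPase. High IAA can also inhibit the bacterial lawn.

Next is when exposure starts. Eggs hatching on auxin, starved L1s and L1s fed for a few hours have different head starts, and a few hours can decide whether they complete another molt. Agree on one synchronization method and start time.

You could also have different amounts of residual protein despite equally fast GFP loss. The cells you image may not be those responsible for arrest, and 2% and 10% remaining can both look dark while supporting different amounts of growth. Use fresh plates stored in the dark and check several tissues. A western against a dilution series of untreated lysate would compare what remains.

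The quickest test is to split one batch of synchronized L1s among your plates, their plates and, if they use it, your plates with matching ethanol. Use about 100 worms each, with vehicle controls and the TIR1-only parent, and score daily for four days at 20°C to separate delay from arrest. If ethanol shifts yours to L2, it's the solvent. If only their plates give L2, it's the compound or preparation, and a slowed parent strain points to toxicity. If everything gives L3, look at timing and handling, then exchange worms in case the stocks have drifted.

For shared experiments, agree on one recipe that leaves the controls healthy, name the auxin when reporting the stage, and retest weak or negative results on the other auxin. Either result supports a requirement for larval growth, provided those controls develop normally.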